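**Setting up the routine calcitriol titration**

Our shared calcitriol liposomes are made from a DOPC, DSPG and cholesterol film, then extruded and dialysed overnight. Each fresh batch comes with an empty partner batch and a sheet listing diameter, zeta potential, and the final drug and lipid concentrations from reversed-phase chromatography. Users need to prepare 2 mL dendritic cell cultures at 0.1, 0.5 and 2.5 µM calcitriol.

The main phospholipid here is unsaturated DOPC, which retains roughly 60% of the calcitriol. Retention of around 2%, which can put the top dose out of reach, is a problem of saturated DSPC formulations of either charge. Our stock therefore needs only ordinary dilution.

1. Take the drug concentration from the sheet, because published retention figures are thinly supported and batches vary. Apply no further correction, since the assay already reflects processing losses.
2. Calculate the addition as target concentration × culture volume / stock concentration. For example, a 125 µM stock requires 40 µL for the top dose.
3. Make two serial fivefold dilutions and add the same volume of each for the lower doses, because very small volumes pipette poorly.
4. Give control wells empty liposomes at matching lipid doses, so that carrier effects and tolerability can be judged.
5. Include free calcitriol, because it provides the reference for activity.
6. Reassay any stock that has been stored, because steady size and charge do not establish steady drug content.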